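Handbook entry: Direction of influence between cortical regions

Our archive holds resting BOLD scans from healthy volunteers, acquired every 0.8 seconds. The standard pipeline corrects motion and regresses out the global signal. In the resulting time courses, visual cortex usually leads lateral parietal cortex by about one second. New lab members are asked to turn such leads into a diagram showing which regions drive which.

1. Before global regression, find each region's best-correlating shift against the gray matter mean. These lags most likely reflect local hemodynamic response timing more than blood travel, since simultaneous triggers produce similar patterns.
2. Advance each series by its lag before estimating direction. Otherwise, fast-responding vessels can masquerade as neural drivers.
3. Keep this approximate correction even with global regression, because individual network signals carry similar delays.
4. Check the interpretation, since findings differ between labs. Stimulate visual cortex all at once and see whether its resting lag pattern reappears.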